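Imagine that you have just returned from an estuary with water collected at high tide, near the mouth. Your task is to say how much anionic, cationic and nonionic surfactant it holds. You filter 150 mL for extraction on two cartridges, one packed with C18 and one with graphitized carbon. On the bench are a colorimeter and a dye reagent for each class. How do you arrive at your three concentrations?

Most people would first try eluting both cartridges into one tube, reasoning that more material means more color. But think about what the cartridges have done for you. C18 favors the anionics, carbon favors the cationics, and the nonionics are shared. That matters because anionics appear to pair with cationics and keep the dye from binding. Even a modest share weakens the reading, and a large excess can abolish it. Meanwhile, cationics respond in the cobalt thiocyanate assay, so a severalfold excess can roughly triple your apparent nonionics. One tube throws away your protection.

So here is what you do. First, send the water through C18, collect it, and then send it through carbon. Avoid stacking them with carbon on top, which can recover very little.

Second, elute into two tubes, with 8 mL of acetonitrile apiece. Remove the solvent under nitrogen and bring each up in a known volume of ultrapure water, around 4 mL.

Third, perform six assays. Each tube supplies 1.1 mL for anionics, using ethyl violet with sodium sulfate, 1.1 mL for cationics and 1.5 mL for nonionics. Why six? Neither cartridge is perfectly selective. Each also needs its own procedural blank.

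Fourth, work out C = D × (A − A_blank)/m. Here A is absorbance, m is the calibration slope, and D is any dilution your standards did not receive.

Fifth, for each class, multiply each concentration by its extract volume, add the two amounts and divide by your 150 mL. The combining happens on paper.

Finally, challenge your answer. Spike replicate extracts with a cationic standard to expose leftover masking, and question nonionic values wherever cationics rival them. Expect to lose half or more of the cationics overall. That estimate rests on few compounds, so put a mixed standard in salt water through the procedure and report what you recover.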